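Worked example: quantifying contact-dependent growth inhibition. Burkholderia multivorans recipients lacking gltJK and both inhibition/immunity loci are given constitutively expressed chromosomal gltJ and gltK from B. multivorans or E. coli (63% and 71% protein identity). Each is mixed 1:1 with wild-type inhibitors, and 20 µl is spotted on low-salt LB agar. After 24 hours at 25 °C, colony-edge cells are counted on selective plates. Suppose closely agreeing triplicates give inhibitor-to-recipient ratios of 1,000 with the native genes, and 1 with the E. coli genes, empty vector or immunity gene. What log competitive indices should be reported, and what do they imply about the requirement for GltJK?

The competitive index is the final inhibitor-to-recipient ratio divided by the starting ratio, which here is 1. A 1,000-fold shift equals about ten doublings. At a rough doubling time of two hours at 25 °C, the colony edge allows about twelve, so a growth cost from the native genes would have to nearly stop the recipients to mimic inhibition. That is implausible for chromosomal copies of their own transporter genes. Random sectoring at the edge wouldn't give closely agreeing triplicates, and the empty-vector and immunity results show that the strains otherwise compete evenly.

Could the E. coli proteins simply be degraded or fail to reach the inner membrane? Constitutive expression should supply very roughly hundreds to thousands of copies per cell, whereas contact delivers comparatively few effector molecules. A severalfold shortfall should therefore leave some inhibition over 24 hours, and losing all three logs would probably require almost no assembled protein. That is unlikely when both partners are supplied together, are 63% and 71% identical to the native ones, and use conserved membrane-insertion machinery. A membrane blot would confirm their presence, but a sequence-dependent difference in function is the likelier explanation.

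Report log10 competitive indices of 3 for native gltJK and 0 for each of the E. coli genes, empty vector and immunity gene. Recipients lacking GltJK are as resistant as immune ones in this assay, and restoring the native pair restores susceptibility. GltJK is therefore required for this inhibition, and the E. coli pair does not substitute, supporting a species-specific requirement. Because the genes were supplied together, the result doesn't say whether that specificity lies in GltJ, GltK or both.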